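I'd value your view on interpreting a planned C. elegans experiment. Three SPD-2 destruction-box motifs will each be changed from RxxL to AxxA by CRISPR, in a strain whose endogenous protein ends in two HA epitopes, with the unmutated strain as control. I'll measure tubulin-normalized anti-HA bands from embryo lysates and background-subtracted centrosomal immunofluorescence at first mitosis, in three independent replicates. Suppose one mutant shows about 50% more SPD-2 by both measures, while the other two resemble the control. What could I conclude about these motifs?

Your SPD-2 is made from its own locus, divides between cytoplasm and centrosomes, and is eventually degraded. The blot samples the extracted pool, while staining samples the centrosomal fraction. Redistribution alone wouldn't raise the total, and altered extraction or an older embryo mixture wouldn't explain brighter centrosomes at first mitosis. Detection uses the same HA epitopes throughout, so agreement between the assays favours a real increase.

The tag could impair SPD-2, but it is small and shared by every strain. It would have to interact specifically with one mutation to create this difference. Serious impairment would also cause obvious division failures and embryonic lethality, so I consider that unlikely.

The remaining uncertainty is where the extra protein comes from. Slower destruction is the likeliest explanation, but steady-state levels cannot distinguish it from increased synthesis or stabilization unrelated to APC/C.

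You could conclude that this one motif normally limits SPD-2 abundance, including at centrosomes, consistent with a functional destruction box. The other two are not individually required for that control at this stage, although they could act redundantly or elsewhere. To establish an APC/C degron, test whether reducing APC/C or coactivator activity raises control SPD-2 with little further increase in the mutant.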